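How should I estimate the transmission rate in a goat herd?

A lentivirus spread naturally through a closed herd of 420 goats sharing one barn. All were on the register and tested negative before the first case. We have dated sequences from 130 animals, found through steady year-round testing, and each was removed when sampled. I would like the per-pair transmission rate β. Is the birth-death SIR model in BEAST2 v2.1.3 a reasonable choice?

Yes, it is. The trouble with this model arises when it must estimate total population size N along with β. Early growth depends on their product, so one can compensate for the other. Under default priors, that version can return N about five times too large and β about ten times too small, while still doing well on removal and sampling. In that situation you would cross-check with approximate Bayesian computation using a tree-shape kernel, which is better for N and β but poorer for the other two rates.

Your register tells you that N is 420. Once you fix it, β has no unknown population size to trade against, so carry on with the ordinary analysis.

1. Align the sequences and attach their collection dates. Confirm that root-to-tip divergence increases with time.
2. Choose substitution and clock models, and select the birth-death SIR tree prior.
3. Fix the initial susceptible count at 419, which is the herd minus the first case. Make sure the software is not estimating it.
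4. Set the remaining priors from what you know about the infection and your testing, using one time unit throughout.
5. Run at least two independent chains. Discard burn-in, and check that they agree and have effective sample sizes above about 200.
6. Report β with its credible interval. If the log gives R₀, calculate β for each draw as R₀ times the total rate of becoming noninfectious, divided by the initial susceptible count.

A shared barn, steady testing and removal at sampling suit the model's assumptions. You are also assuming that branching times match transmission times, so state that.

Evidence on this model's accuracy is thin, and labs have had differing results. Simulate a few alignments for a herd like yours and confirm that your settings recover the β you put in.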